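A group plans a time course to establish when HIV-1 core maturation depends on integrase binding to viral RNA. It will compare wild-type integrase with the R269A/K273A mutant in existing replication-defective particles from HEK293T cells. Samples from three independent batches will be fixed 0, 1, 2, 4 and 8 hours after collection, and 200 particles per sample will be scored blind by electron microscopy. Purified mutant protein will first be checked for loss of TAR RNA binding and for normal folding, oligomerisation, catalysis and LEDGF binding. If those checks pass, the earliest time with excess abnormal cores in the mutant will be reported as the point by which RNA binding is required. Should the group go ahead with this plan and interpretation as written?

We would be making two claims, one about timing and one about cause, so let's see what supports each. Blind scoring deals with observer bias, and three batches of 200 particles per time point should reveal a large defect. Replication-defective particles are suitable provided our wild type forms normal cores.

The clock is less secure. Collection pools particles released over hours, and many will already have matured. We could easily see the full difference at time zero. Even with synchronised particles, a visible defect would give only an upper bound on when the missing function was needed. The wording "by which" allows for that, but the bound might tell us very little.

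The deeper issue is whether the missing function is RNA binding. Our checks would exclude gross misfolding and defects in solution oligomerisation, catalysis and LEDGF binding. However, catalysis and LEDGF binding chiefly concern integration, and none of these assays tests what integrase touches inside a crowded virion. Removing two positive charges could also disrupt contacts with capsid, or higher-order integrase assemblies that form only there. If so, every check could pass and the cores could be reproducibly abnormal, yet we would blame the wrong interaction. That is a risk rather than an established defect here, but one mutant cannot resolve it.

Confirming lost RNA binding inside particles would not separate these explanations, since both functions could be lost together. Omitting the viral genome would also be ambiguous, because cellular RNA gets packaged instead. Another mutant would help, but might share the same second defect. Our cheapest protection is to narrow the claim.

So we should not proceed quite as written. We should run the comparison with a short collection window after a medium change, so that particle age is bounded, and report the result as the earliest sampled time at which R269A/K273A particles show excess abnormal cores, with lost RNA binding as a candidate cause. We can be fairly confident of seeing that excess, probably in the first sample, but it would not by itself establish when RNA binding is required.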